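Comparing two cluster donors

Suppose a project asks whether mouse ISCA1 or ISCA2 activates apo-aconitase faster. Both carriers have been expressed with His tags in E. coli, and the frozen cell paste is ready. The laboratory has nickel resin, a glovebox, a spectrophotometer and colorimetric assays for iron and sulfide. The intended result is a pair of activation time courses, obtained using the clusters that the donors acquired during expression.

Most people would first purify both donors in the glovebox, since the assay belongs there. This serves ISCA2 well, but ISCA1 can precipitate, and a failed preparation may then be mistaken for a poor donor. In air, ISCA1 can remain soluble and nearly fully loaded with transferable [2Fe–2S]. Experience varies among laboratories, so establish the right atmosphere for each of your constructs before measuring rates.

1. Halve each pellet. Carry one half through cold lysis, nickel chromatography and gel filtration in air, and the other through the same procedure anaerobically, with identical buffers.
2. Overlay the UV-visible spectra, scaled to protein concentration. A difference in shape suggests oxygen alteration and makes anaerobic purification the default. This comparison takes priority because oxygen can convert a cluster or move it to other cysteines without emptying the protein. The kinetics would then describe an altered donor.
3. Where the spectra agree, measure iron and sulfide per monomer and call the lower value the occupancy. For one [2Fe–2S] per dimer, cluster yield is moles of soluble monomer × occupancy / 2. Adopt the atmosphere with the higher yield.
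4. Where only air gives usable protein, verify the cluster type separately. Whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures reveal the form present in E. coli, although this need not be the native form.
5. Perform every transfer reaction anaerobically, whichever way the donor was purified. Include DTT, because building aconitase's [4Fe–4S] from two [2Fe–2S] clusters requires electrons.
6. Match the donors by cluster content, supplying at least four irons per apo-aconitase. At an occupancy of 0.8, that means at least five donor monomers. Express each time point relative to chemically reconstituted aconitase.

A sound air-purified ISCA1 preparation can be expected to restore most of that reference activity in about half an hour.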